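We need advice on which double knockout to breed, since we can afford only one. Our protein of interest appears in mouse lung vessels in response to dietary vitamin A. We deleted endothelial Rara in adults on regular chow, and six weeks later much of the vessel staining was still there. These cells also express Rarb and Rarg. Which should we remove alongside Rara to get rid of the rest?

Hold off on both crosses, because you have not yet shown that a second receptor contributes. Chow induced your protein long before deletion, and expression surviving from then would look just like compensation. Extending the wait will not reliably settle this.

First retest the single knockout from a low starting level.

1. Feed vitamin A-free diet from embryonic day 14 onward, monitoring the pups' health.
2. Give both genotypes tamoxifen at four weeks.
3. At five weeks, supply 14,000 IU/kg vitamin A, leaving some of each genotype depleted.
4. Stain at six weeks. With induction defined as refed minus depleted signal, the fraction surviving deletion is knockout induction / control induction.

These timings come from brain vessels and are unproven for your target. Confirm that depleted lungs stain weakly and that refed controls regain normal staining.

If the fraction is near zero, RARα is required for nearly all induction, and that question needs no double knockout, although maintenance could differ. If substantial induction survives in cells with verified deletion, a second cross becomes worth the money.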